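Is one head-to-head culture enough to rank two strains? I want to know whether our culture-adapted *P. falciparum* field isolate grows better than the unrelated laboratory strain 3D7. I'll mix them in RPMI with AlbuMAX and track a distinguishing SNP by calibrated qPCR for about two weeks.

Run the contest in human serum and in AlbuMAX at the same time. With unrelated strains, changing the supplement can reverse the winner, so either medium alone could give a misleading ranking.

Adapt each strain separately to 10% serum (not heat-inactivated) and to 0.5% AlbuMAX II. Mix synchronized rings equally in duplicate wells, using the same red cells. Measure the isolate's fraction, p, initially and every other cycle, then fit ln[p/(1−p)] against cycles. A positive slope means the isolate is winning. State the winner and its margin for each medium.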